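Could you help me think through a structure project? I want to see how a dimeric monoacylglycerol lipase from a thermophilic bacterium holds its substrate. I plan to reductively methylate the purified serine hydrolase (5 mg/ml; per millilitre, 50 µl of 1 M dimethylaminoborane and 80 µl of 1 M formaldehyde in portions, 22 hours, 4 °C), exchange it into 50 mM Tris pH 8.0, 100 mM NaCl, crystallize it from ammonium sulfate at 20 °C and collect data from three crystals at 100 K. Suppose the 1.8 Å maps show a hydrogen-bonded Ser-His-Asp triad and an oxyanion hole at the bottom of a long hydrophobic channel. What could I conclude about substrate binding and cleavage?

At 1.8 Å, the side chains and backbone should be clear enough to establish the catalytic geometry. A serine hydrogen-bonded to a histidine, itself oriented by an aspartate, is the classic arrangement for activating a nucleophile, and the oxyanion hole shows where the ester's carbonyl oxygen should sit. Together with the channel, that strongly constrains how a monoacylglycerol can fit.

Could methylation have left you with a misleading picture? It modifies accessible lysines and the N-terminus, adding two small methyl groups while largely preserving their charge. Those groups are mostly on the surface, the triad contains no lysine, and the backbone amides that usually form an oxyanion hole are not methylated. To change your interpretation, a modified amine would have to intrude into the site or distort it. A hydrophobic channel is an unlikely home for a lysine, and your maps would show the catalytic machinery properly assembled. Methylation therefore gives you no good reason to doubt this structure.

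You could conclude that the enzyme has a conventional serine hydrolase active site, with the channel as the likely binding site for the acyl chain. Modelling a monoacylglycerol with its carbonyl carbon beside the serine and its carbonyl oxygen in the oxyanion hole should identify candidate polar contacts for the glycerol group. That pose would be an inference, with exact contacts and any lid movement requiring a substrate-analogue complex.

For cleavage, the structure supports the standard two-step mechanism. Histidine deprotonates the serine, which attacks the ester, and the oxyanion hole stabilizes the tetrahedral intermediate. Glycerol leaves to give an acyl-enzyme, which histidine-activated water then hydrolyses to release the fatty acid.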